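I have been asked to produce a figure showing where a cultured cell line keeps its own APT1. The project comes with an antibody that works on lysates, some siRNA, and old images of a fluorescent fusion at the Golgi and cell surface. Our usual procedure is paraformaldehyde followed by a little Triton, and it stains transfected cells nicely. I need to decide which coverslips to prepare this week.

My instinct is to be gentle with a lipid-anchored protein, perhaps by using saponin. But bright transfectants tell me little about sensitivity, and endogenous APT1 can stay invisible after Triton. If its epitope is hidden, as seems likely, a milder detergent will hardly uncover it. I need to try denaturation.

I will split my fixed, quenched coverslips into two sets. One gets 5 minutes of 0.1% Triton. The other gets half an hour in 5% SDS with 10 mM Tris base and 1 mM EDTA at pH 9.0, then 5 minutes submerged at 95°C. After cooling and at least three PBS washes, I will block overnight in 0.5% BSA and stain.

How will I pick between them? Resemblance to the old images is useless, since the bulky tag apparently produces that distribution. I expect mostly mitochondria, so I will include TOM20 and inspect organelle shape. Still, retrieval has not worked uniformly across labs. Both sets therefore need siRNA-treated partners, and I will believe whichever signal the knockdown removes.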